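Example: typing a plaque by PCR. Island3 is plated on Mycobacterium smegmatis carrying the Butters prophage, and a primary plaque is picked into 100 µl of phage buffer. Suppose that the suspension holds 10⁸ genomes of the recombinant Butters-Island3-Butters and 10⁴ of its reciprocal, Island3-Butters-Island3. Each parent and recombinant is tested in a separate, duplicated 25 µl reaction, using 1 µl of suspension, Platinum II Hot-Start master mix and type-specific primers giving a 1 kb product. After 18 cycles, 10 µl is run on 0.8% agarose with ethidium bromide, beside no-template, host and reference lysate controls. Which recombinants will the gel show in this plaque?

Let's start with what plaque PCR normally relies on. It suits a clonal plaque, where one genome is so abundant that a crude sample and modest amplification are enough. Here we have a mixture whose members differ ten-thousand-fold, so we need to count each separately. Our 1 µl carries 10⁶ copies of Butters-Island3-Butters and just 100 of the reciprocal.

We also rely on the template being accessible and easy to copy, whereas this DNA is packaged and GC-rich. Could that cost us the main band? The initial heating should open the capsids, and 1 kb is a modest target for this mix, with GC enhancer if needed. We would have to lose a few tens of fold in yield, and a strong reference lysate band would make that unlikely.

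Now we follow the mass. Eighteen perfect doublings give about 260,000-fold amplification, and a 1 kb duplex weighs about 10⁻⁹ ng. The abundant recombinant therefore yields at most about 280 ng, of which we load roughly 110 ng. At 90% efficiency, we still load around 45 ng. The reciprocal gives at most 0.01 ng in its lane, while ethidium bromide needs roughly 1 to 5 ng for a visible band. We are at least a hundredfold short. Separate reactions prevent competition between the targets, but cannot close that gap, and a concentrated reference lysate would amplify well without warning us.

So the gel will show Butters-Island3-Butters as the only recombinant, with the Island3-Butters-Island3 lanes blank in both duplicates even though it is present. To detect it, we should use about 30 to 35 cycles or qPCR, with a 100-copy standard to establish sensitivity. We should also include a mixture of the two parental DNAs, to check that the extra cycles do not create a false junction product.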